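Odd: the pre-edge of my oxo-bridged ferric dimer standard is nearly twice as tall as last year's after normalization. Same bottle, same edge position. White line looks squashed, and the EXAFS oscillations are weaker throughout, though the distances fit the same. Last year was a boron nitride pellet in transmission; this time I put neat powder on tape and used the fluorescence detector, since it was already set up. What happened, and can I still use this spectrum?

This is almost certainly self-absorption. In neat powder, fluorescence stops being proportional to absorption, which compresses the white line and EXAFS. Normalizing to the compressed edge step then inflates the pre-edge.

You can still use the distances and approximate edge position, but not the pre-edge area, coordination numbers or Debye-Waller factors. For those, use last year's spectrum, or remeasure in transmission with the powder finely ground in boron nitride to an edge step near one. If you must use fluorescence, dilute to about 0.5% iron by weight or less, still grinding well because large grains self-absorb.

Failing that, try Athena's self-absorption correction with your composition and beam angles. Recovering last year's white line and pre-edge together would confirm the diagnosis, though I wouldn't calibrate intensities against the corrected spectrum.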